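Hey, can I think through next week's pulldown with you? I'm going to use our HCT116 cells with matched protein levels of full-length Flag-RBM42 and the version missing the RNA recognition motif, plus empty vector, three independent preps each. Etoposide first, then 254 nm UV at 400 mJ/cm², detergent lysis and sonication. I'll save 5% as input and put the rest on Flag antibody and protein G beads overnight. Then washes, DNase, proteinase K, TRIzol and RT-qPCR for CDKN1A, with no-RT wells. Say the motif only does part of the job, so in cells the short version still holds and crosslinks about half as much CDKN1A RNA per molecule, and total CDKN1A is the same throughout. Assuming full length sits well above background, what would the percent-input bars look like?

UV crosslinking and immunoprecipitation were developed largely for proteins that contact single-stranded RNA in thin, UV-accessible samples of mammalian cells or tissue. The method relies on light reaching the complexes, on those complexes dissolving, and on equal access to the epitope. An HCT116 monolayer, detergent with sonication, and a shared Flag tag suit those requirements. Deleting a domain could change crosslinking chemistry independently of binding, but here both holding and crosslinking are stipulated to fall by half.

One concern is that removing the motif could destabilise RBM42, so that less RNA simply reflects less bait. The protein levels are matched, however, and a further twofold difference would have to emerge during treatment or capture to rival the stated effect. Nothing suggests that, and a Flag blot of the treated inputs and bead fractions would reveal it.

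A second concern is whether recovery stays proportional to binding. If nearly every CDKN1A molecule carried several crosslinked RBM42 molecules, halving that number would barely reduce capture. UV typically crosslinks only a few percent of contacts or fewer, and sonication shortens the RNA, so such saturation is unlikely. Limiting antibody would capture a similar fraction of both equally abundant proteins and preserve their ratio. Any uncrosslinked RNA surviving the washes should also broadly follow the stated difference in binding.

The bars should therefore show full length highest, the deletion at about half that height, and empty vector near the floor, with no-RT wells negative or very late. More exactly, the deletion should sit midway between empty vector and full length. As an illustration only, 0.05% for vector and 1.0% for full length would put the deletion near 0.53%. Equal total CDKN1A keeps the denominators comparable, and the 5% input requires subtracting 4.32 cycles from its Ct to represent the whole lysate.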